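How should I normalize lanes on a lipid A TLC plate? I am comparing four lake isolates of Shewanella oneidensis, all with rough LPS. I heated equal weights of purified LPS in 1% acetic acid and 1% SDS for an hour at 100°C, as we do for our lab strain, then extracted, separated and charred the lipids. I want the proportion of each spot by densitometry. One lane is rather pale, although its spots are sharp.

Most people would spot more of the pale sample and express each spot as a percentage of its lane. That corrects for loading, but it assumes the extracted lipid represents all the LPS. Your pale isolate may have released only part of its lipid A, and scaling cannot restore forms that stayed attached. Even within a species, a strain can need roughly fourfold more acid, detergent and heating time. How often this happens, and why, is unsettled, so test it directly.

First, repeat a small hydrolysis of all four beside a strain known to cleave. Sample the whole reaction before extraction, which can discard the intact LPS you need to see.

Second, run a silver-stained SDS-PAGE gel with matched amounts of hydrolyzed and untreated material, and a 1:10 dilution of the latter. Rough LPS has no ladder, so follow the intact band. If it falls below the diluted control, cleavage is around 90% or better. If all four pass, keep your recipe and check extraction losses.

Third, if the band remains, raise acid and SDS to 2% each, and go to 4% each only if that fails. Heat at 100°C and collect hourly gel samples for about four hours at either level. Prepare your densitometry sample using the least severe treatment that removes the band, leaving the cooperative isolates at standard conditions.

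Fourth, verify any changed protocol with an independent LPS batch, hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours. Run both products on one plate and compare proportions.

Finally, acid can create spots by removing phosphate, aminoarabinose or acyl chains, and both methods might do so. Spot an easily cleaved strain after both standard and stronger treatment to reveal such products. Then calculate your lane percentages and give the hydrolysis conditions for every lane.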